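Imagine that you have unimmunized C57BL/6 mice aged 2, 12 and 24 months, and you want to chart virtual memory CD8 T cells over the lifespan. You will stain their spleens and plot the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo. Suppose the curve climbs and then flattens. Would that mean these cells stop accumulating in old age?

A flat line can be the sum of a rising line and a falling one. Your gate holds both Ly49− and Ly49+ cells. The Ly49− virtual memory cells go on rising in frequency, but Ly49+ CD44hi CD122hi cells crest in middle age and then decline. Add them together, and you could draw a plateau that describes neither.

Now, the picture varies from one laboratory to another, so find out how much your own curve is affected. Before the big experiment, take a few mice at each younger age and a larger group at 24 months, when animals differ widely. Give the Ly49 antibody 14B11 a channel to itself, and ask what share of each mouse's gate it stains. Call that f. Multiply the gate frequency by one minus f, and you have the Ly49− frequency. Work out cells per spleen as well.

Then lay the Ly49− curve over the original. If they lead to the same conclusion, keep the simple gate. If your conclusion changes, split at every age and publish three curves: Ly49+, Ly49− and total.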